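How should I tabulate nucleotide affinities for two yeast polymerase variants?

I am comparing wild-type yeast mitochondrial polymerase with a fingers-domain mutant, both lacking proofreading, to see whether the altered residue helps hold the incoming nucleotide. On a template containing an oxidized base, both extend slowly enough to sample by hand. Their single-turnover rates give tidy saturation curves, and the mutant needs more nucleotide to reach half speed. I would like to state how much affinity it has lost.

For now, tabulate both midpoints as Km, because those curves cannot establish a loss of affinity. Even if nucleotide escapes far faster than it reacts, half speed can require something like four to over ten times the net Kd. One explanation is that a second nucleotide associates weakly and boosts chemistry. Your mutation could change that response while leaving active-site binding intact.

Give each variant a fluorescent closure reporter that leaves its activity and fidelity unchanged. Add excess DNA with a dideoxy primer, then titrate nucleotide from well below Km. After correcting for dilution and inner-filter absorption, fit F = F0 + ΔF[N]/(Kd + [N]), where [N] is free nucleotide.

Next, run stopped-flow concentration series with blocked and extendable primers, since the missing hydroxyl can distort binding. Fit these globally with the titrations and matching quench data, allowing nucleotide activation only if simpler models fail. The ratio of the net Kd values answers your question.

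The evidence for activation comes from a single polymerase and mismatch, so your enzymes may show no gap. This comparison will tell you.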